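Two equally dark patches on a Pichia colony blot seem to show equal protein secretion. Yet a strong secretor can stain fully even without its inducer, methanol. Probably low output accumulates on the membrane until the amplified stain reaches its ceiling. In general, an easily saturated readout can make residual activity resemble full activity.

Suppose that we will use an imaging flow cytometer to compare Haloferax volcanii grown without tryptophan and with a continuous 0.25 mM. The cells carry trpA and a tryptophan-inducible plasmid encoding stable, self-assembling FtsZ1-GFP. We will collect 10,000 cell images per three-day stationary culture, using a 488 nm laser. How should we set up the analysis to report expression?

The reference sample is only nominally off, and any measure that tops out early will exaggerate its remaining output.

| Role | Colony blot | Cytometer |
|---|---|---|
| Residual source | Probable derepression | Stationary-phase leak |
| Collection | Membrane binding | Protein assembly |
| Ceiling | Fully dark patch | Cell classed as spot-positive |

A spot-positive gate could therefore report equal expression. Unlike a saturated stain, however, the underlying images can preserve the difference.

By microscopy, both cultures have foci about equally often, but uninduced spots are multiple, small and approximately tenfold dimmer. They clear within about 12 hours of regrowth. Continuous induction produces single, bright, persistent foci, probably aggregates. The cytometer may miss the dim spots, so check matching samples under a microscope.

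Use one laser setting that accommodates at least a tenfold range. Plot background-subtracted cell intensity logarithmically against plasmid-free controls, and report spot number, size and brightness. Obtain the low baseline after 12 to 18 hours of tryptophan-free regrowth. If the induced culture still holds bright single foci by then, use less tryptophan or a shorter induction.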